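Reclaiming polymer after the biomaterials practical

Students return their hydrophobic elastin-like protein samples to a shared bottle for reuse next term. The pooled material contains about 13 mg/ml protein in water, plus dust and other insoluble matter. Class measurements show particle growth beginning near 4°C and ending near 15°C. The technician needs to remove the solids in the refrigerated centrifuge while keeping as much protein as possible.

1. Spin a chilled aliquot for 2 minutes at 4°C and 17,000 g. Aggregation is only beginning, so most protein stays suspended.
2. Extend the time only if solids remain. Losses can climb from roughly a sixth to a third by 30 minutes.
3. Check both fractions by gel, correcting for volume and dilution, because those estimates reflect one construct. Loss is pelleted protein divided by total protein.
4. Use the shortest effective spin before considering urea, which at 4 M can block the transition even at 50°C.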